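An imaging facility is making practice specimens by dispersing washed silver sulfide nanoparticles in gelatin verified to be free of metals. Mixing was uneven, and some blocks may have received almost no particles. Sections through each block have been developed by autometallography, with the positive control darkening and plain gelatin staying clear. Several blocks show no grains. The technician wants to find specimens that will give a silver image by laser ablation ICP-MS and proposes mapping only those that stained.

The proposal is sound, as follows from what generates each signal.

Let D be the concentration of silver in deposits that the developer can enlarge, and let N be the concentration in other forms. Staining requires D to exceed a very small limit, s. An ablation image requires D + N to exceed a much larger limit, L, typically some hundredths to tenths of a microgram per gram.

A clear section tells us only that D is below s. In autopsy brain, where exposure and chemistry are unknown, N may be large enough to give a map anyway. That is when selecting specimens by their staining loses real positives.

These blocks, however, were made from clean gelatin and washed silver sulfide. This compound is highly insoluble and directly seeds development, and washing has removed soluble silver. N is therefore effectively zero. For a clear section, total silver equals D, which lies below s and hence below L. The stain can serve as a screen, and the work proceeds in the ordinary way.

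1. Accept the staining run, since both controls behaved properly.
2. Set aside the blocks without grains, recording silver as undetected by staining at the levels examined.
3. Cut a fresh section next to a stained level in each remaining block. Leave it undeveloped, because the developer itself adds silver.
4. Map silver-107, setting the threshold from plain gelatin and disregarding signal confined to cut edges.
5. Keep the blocks that give clear images. Some lightly stained blocks may map as blank because their silver lies between s and L.

The grains also need no chemical removal test to establish their origin. Such a test distinguishes silver from mercury or bismuth when several could be present, and silver sulfide was the only seed put into this material.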